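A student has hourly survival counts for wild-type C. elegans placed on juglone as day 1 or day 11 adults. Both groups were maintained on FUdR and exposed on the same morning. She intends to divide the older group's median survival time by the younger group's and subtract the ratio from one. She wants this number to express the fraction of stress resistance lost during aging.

Start with what sets survival time. A worm dies when damage overwhelms it, so median survival at age a, written S(a), depends on both the dose entering the animal and its defenses.

Both can change with age. Young adults feed faster, which might increase their dose, although juglone uptake is untested. Defenses can also strengthen. In liquid assays of worms aged at 25°C on FUdR, resistance can climb until about day 6 at 42°C and day 10 in severe peroxide, where the rise persists with impaired feeding. Nothing therefore requires S to be greatest on day 1.

Let p be the age of greatest resistance. The fraction lost by day 11 is:

Loss = 1 − S(11)/S(p).

The student's ratio factors as:

S(11)/S(1) = [S(p)/S(1)] × [S(11)/S(p)].

It multiplies the early gain by the fraction later retained. Any gain makes her underestimate the loss, and a large gain reverses its sign. On acute juglone, resistance can peak near day 3, with day 1 falling below even day 12.

The procedure follows from this.

1. Two ages cannot locate p, so sample days 1, 3, 5, 8 and the old endpoint, recording hours since the final molt.
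2. Ratios require equal exposure, so stagger cohorts onto one fresh plate batch. Score hourly, using at least three biological replicates of twenty worms per age.
3. Internal hatching adds unrelated deaths, so use 25 µM FUdR from adulthood.
4. Calculate loss from the observed peak.
5. Because S mixes dose with defense, compare rankings on 2–4 mM paraquat and under 37°C heat, which needs no uptake. A reversal confined to juglone is assay-specific.
6. FUdR can itself alter survival, so repeat the early juglone and heat comparisons without it.

The juglone reversal comes from one laboratory, and early trends vary between labs. She should pilot her conditions before assuming p = 3.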